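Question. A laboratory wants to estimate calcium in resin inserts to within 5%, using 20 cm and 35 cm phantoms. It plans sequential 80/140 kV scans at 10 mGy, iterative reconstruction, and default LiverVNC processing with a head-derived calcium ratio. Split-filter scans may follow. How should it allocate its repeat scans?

Model answer. Replication assumes an unbiased measurement, but this one adapts a rule from another substance, and so inherits that substance's behaviour. Similarly, replication speeds borrowed from other bacteria probably understate unfinished chromosome copying in slow growers, so single genes seem duplicated.

Here iodine's size correction overcorrects calcium. At 35 cm, sequential scans leave calcium unsubtracted and read about 20% low, however often they are repeated. Split-filter scans can saturate at either extreme.

The first scans should therefore go to calibration. The ratio can increase with size sequentially yet decrease with split filtration, so measure the low-versus-high-energy slope for each size and mode. Disable the iodine correction, match the basis materials to the resin, and calibrate each condition. Only then set repeat numbers from the remaining scatter.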